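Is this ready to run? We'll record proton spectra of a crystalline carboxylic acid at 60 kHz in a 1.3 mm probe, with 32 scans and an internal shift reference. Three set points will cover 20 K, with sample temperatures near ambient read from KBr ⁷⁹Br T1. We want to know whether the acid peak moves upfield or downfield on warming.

You are relying on a single measuring method, whose consistency says little about its bias. In brain imaging, the network layer that best matches a region can change with the scoring metric, although the ordering of regions may survive.

Your thermometer could indeed be off. For unknown reasons, KBr's T1 and shift can disagree by about 10 K, and T1 can enlarge a span by half while matching the set points. Labs differ on this, so anyone reporting a slope should check both against methanol.

But that error harms only conclusions that need the temperatures or the distances between them. You want a direction, and shifting or stretching the axis leaves the warmest spectrum the warmest. Run the plan as written. Let each set point equilibrate, overlay the referenced spectra, and report which way the peak moves.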